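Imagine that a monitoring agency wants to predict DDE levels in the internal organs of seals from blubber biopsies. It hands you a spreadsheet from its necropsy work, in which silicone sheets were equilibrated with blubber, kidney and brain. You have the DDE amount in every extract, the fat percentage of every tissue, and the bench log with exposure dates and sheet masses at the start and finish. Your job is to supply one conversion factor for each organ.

Which columns do you need? Go to the two masses. Silicone absorbs a little lipid, that lipid carries DDE, and the instrument counts it all. You might hope the excess cancels in a ratio, but uptake differs between organs by twofold or more.

Could you estimate it from fat percentage? Brain is around a tenth lipid and kidney only a few percent, yet you should expect gains near 0.3% in brain and 0.6% in kidney. You would rank them backwards. Those expectations have little data behind them, so see what your own log says.

Work row by row. Subtract starting mass from final mass and divide by starting mass to get f. Divide the blank-corrected DDE amount by starting mass, and then by one plus K times f. K is the lipid/silicone partition coefficient, about 23 if you lack a specific value. Multiply by K for the equilibrium lipid-based concentration. Only now take organ-to-blubber ratios within each seal and summarise them.

If blubber sheets gain a little over 1%, skipping this leaves your brain factor about 15% too low, and every future prediction inherits that error.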